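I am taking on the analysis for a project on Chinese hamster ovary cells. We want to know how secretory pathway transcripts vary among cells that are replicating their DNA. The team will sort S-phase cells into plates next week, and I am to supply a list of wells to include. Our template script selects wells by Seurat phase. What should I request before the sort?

Above all, I need each cell's DNA content recorded, so that I can check the labels against it. I will map the marker symbols, score as usual, and inspect clearly mid-S wells. If they are often called G1, we are affected, and I will first try assigning phase from DNA.

My concern comes from CBMS1 mouse embryonic stem cells, and hamster cells may differ. Scored alone, DNA-verified S-phase CBMS1 cells are mostly called G1, with the few S and G2/M calls marking early and late S. Our template would discard most of them.

Why does that happen? G1 is simply the label for two negative scores. The human tumor markers might not fit the species or cell type, or dataset-relative scores might mislead in an all-S sample even with good markers. I cannot say which, and my choice does not depend on it, since DNA measures replication either way.

Should the team want an order within S, deriving markers against each cell's replicated fraction is one workable extension. Today I will request index sorting and disable the template's phase filter.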